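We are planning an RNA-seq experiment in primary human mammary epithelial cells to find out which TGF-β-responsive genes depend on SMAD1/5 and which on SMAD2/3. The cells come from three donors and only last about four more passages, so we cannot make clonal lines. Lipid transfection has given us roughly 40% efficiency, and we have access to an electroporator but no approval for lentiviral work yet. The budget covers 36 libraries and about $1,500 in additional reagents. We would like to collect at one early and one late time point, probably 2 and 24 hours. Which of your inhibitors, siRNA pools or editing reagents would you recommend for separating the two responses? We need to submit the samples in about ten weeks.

I'd electroporate siRNA pools against SMAD1 plus SMAD5, and SMAD2 plus SMAD3. Inhibitors can't remove SMAD2/3 alone, because TGF-β needs ALK5 for both branches, so 10 µM SB-431542 blocks both. I'm not a supplier, but Dharmacon ON-TARGETplus pools are a standard choice. Get a quote for four small pools and a non-targeting control, since cuvettes and buffer could make $1,500 tight.

Three donors, three siRNA conditions, with and without TGF-β1, at 2 and 24 hours gives exactly 36 libraries. Keep the time-matched unstimulated samples, and test the interaction between knockdown and treatment with donor as a blocking factor.

Spend three weeks piloting on one donor while keeping the others frozen. Start around 100 to 300 nM total siRNA in the cuvette, and add 2 ng/ml TGF-β1 48 hours later. Aim for at least 80% protein loss, and check both phospho-SMAD branches at one hour. Try RNAiMAX with 20 nM siRNA alongside, since siRNA often enters much better than plasmid if that is where your 40% came from.

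Run the experiment in weeks four to seven, checking ID1 and SERPINE1 by qPCR before submitting. If knockdown is poor, bulk Cas9 ribonucleoprotein electroporation needs no cloning, but costs more and uses a passage or two.

To confirm SMAD1/5 hits cheaply, or replace a weak SMAD1/5 knockdown, combine 1 µM LDN-193189 with 0.125 to 0.25 µM SB-431542. LDN-193189 alone only partly blocks TGF-β-induced phospho-SMAD1/5, and the low SB-431542 dose removes the rest while largely sparing SMAD2. These doses are for mammary lines, so titrate in your pilot, checking that phospho-SMAD2 and JUNB induction persist.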